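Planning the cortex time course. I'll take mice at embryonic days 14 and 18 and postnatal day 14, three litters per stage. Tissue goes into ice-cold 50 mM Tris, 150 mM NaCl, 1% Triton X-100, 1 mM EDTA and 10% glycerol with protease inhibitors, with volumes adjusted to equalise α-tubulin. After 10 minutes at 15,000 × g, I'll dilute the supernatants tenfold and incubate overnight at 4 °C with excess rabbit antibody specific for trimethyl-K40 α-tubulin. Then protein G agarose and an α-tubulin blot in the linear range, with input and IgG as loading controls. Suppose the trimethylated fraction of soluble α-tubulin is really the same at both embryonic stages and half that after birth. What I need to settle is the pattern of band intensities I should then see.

My band will report how much α-tubulin the methyl-specific antibody captures. With equal soluble tubulin going in, excess antibody and a linear blot, it should scale with the trimethylated fraction.

Could bound proteins hide the site more at one age? K40 faces the microtubule lumen, so it would be poorly accessible in polymer. But cold lysis, EDTA, no added GTP and a tenfold dilution overnight all favour free dimers, on which that loop is exposed. Most microtubule-associated proteins bind the outer lattice, and dimer partners such as stathmin are not expected to cover K40. To create or erase a twofold difference, something would have to mask about half the methylated tubulin at one stage and stay bound overnight against excess antibody. That seems unlikely for so abundant a protein. Older cortex may lose more cold-stable polymer to the pellet, but my question concerns soluble tubulin, and the supernatant inputs will confirm that it is matched.

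What would I see with no methylated tubulin at all? Rabbit heavy chain runs near 50 kDa, close to α-tubulin, and if detected it would add a constant band that flattens the difference. Using a mouse anti-tubulin with a cross-adsorbed secondary avoids that, and an antibody-only lane would confirm it. Tubulin sticking to the beads could similarly raise the floor, but after dilution and washing it should be faint in a nonimmune IgG pull-down.

So I should see about equal immunoprecipitated α-tubulin bands at E14 and E18 and one about half as strong at P14, giving roughly 1 : 1 : 0.5 after normalising to input. The input tubulin and the IgG loading bands should be even across all three stages.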